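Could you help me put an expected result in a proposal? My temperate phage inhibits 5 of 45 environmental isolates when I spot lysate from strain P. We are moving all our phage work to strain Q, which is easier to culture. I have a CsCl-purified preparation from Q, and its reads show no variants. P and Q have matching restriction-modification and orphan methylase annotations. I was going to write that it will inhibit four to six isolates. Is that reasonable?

That interval is much too tight. Switching production strain can alter the count severalfold, and a rise to around thirty isolates is possible, as is no change or a fall. None of your checks excludes this. Host-dependent methylation, the suspected but unconfirmed explanation, would escape all of them.

First, see whether any of your other phages have been tested from both P and Q. Their shifts are your best guide to direction and size. Otherwise, write something like one to thirty, and explain that there is too little evidence for a standard multiplier. Expect little gain only if the resistant isolates lack the receptor.

Next, grow one purified plaque on each strain, equalise titres and spot the panel in parallel three times. Record clear and turbid zones separately. Calculate overlap as 2c/(a+b), with a and b the two totals and c the shared isolates.

If purified stocks differ, plate dilutions to check for real plaques, then swap their hosts for one passage. A pattern that swaps too indicates a reversible, non-genetic effect.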